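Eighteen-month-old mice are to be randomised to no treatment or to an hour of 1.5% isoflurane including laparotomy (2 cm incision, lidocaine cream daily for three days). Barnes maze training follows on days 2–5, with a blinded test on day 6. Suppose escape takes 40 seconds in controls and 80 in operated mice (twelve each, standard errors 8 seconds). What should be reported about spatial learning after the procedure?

The Barnes maze was developed for ageing rats and later adapted to mice, so age itself is no obstacle. Escape time does rely on the animals being able to walk normally and wanting to leave a bright, open platform. The question is whether your operated mice still have those properties.

Residual anaesthetic is an unlikely explanation. Isoflurane is barely metabolised and is exhaled quickly, so sedation should be gone well before training starts. Wound pain deserves more thought, because old mice recover more slowly and lidocaine cream does little for deeper tissues. However, pain after a simple laparotomy is concentrated in the first day or two. To double escape time through movement alone, mice would have to travel at half speed, or spend an extra 40 seconds stationary, on day 6. Mild slowing is plausible, but that much would be surprising in animals healing normally. Soreness could also blunt the earliest training, although several further days of practice follow. Speed, path length and wrong-hole visits from the same trials would show how much movement contributes.

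I would report that anaesthesia plus laparotomy impaired Barnes maze performance, most likely reflecting poorer spatial learning and memory in the first postoperative week. Escape took 40 seconds longer, twice the control time, with a standard error of about 11 seconds for the difference (95% confidence interval roughly 17 to 63 seconds, p about 0.002). Attribute this to the procedure as a whole, since untreated controls cannot separate the anaesthetic from the surgery and its aftercare.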